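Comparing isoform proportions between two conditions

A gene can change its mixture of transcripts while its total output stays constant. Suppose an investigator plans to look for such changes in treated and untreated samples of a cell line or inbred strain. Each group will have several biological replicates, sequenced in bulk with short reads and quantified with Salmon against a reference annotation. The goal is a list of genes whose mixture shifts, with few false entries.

The input and the test must be chosen together. Reads compatible with several isoforms add variance to transcript counts. Dividing by each transcript's quantification overdispersion restores the usual mean-variance trend, but tests respond unequally. In simulations, division controls DEXSeq's gene-level false discovery rate (FDR), leaves DRIMSeq's excessive, and degrades satuRn's rankings.

The default is edgeR on divided counts. Request 100 Gibbs resamples from Salmon, import them with catchSalmon as `catch`, and calculate `catch$counts / catch$annotation$Overdispersion`. Filter, normalize, and apply glmQLFit followed by diffSplice (edgeR 4.6.0 and limma 3.64.0 or later).

Is success guaranteed? No. This pipeline ranks best and controls FDR in simulated two-group mouse comparisons with twofold changes and low biological variability, but the share of credit due to division is unsettled. So is performance in variable human cohorts, and results differ between laboratories. Simulate several read sets with known switches and unchanged genes, matching your annotation, variability and replication, and compare tools on both inputs. Keep the default unless another option controls FDR and is clearly more powerful.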